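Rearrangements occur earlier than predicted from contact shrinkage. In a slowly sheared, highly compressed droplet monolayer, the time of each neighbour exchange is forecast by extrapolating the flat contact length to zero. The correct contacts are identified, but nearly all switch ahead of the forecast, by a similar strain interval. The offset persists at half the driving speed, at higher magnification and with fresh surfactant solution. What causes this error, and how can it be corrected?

The likeliest cause is that the forecast uses the wrong endpoint. Zero flat length assumes that a contact shrinks smoothly until the liquid junctions at its ends touch. In dense monolayers, it can collapse rapidly while the flat part is still roughly one junction width long, even under slow shear and without adhesion. The mechanism is uncertain, but may be a mechanical instability or friction. Extrapolating to zero adds a strain interval roughly equal to that critical length divided by the shrinkage per unit strain. Similar contacts therefore give similar offsets, and the persistence of the error argues against viscous lag, resolution and surfactant ageing.

Extrapolate to a measured critical length instead, treating one junction width only as a first guess. Plot contact length against strain for 20 to 30 events, aligned at the switch, and take the median length just before the rapid collapse, checking it at a higher frame rate. The predicted strain remaining is then the current length minus this critical length, divided by the shrinkage per unit strain. Test it on a separate run, where the errors should centre on zero. Scale lengths by local droplet diameter, and recalibrate whenever the packing fraction or gap changes.

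The same plot will reveal the main alternative, which is that shrinkage accelerates continuously, so a straight line overshoots. If you see progressive steepening without an abrupt break, fit a curve, trying length squared against strain first, or use the averaged trajectory as a calibration.

If a few events remain very early, look for a nearby rearrangement just beforehand. One exchange can trigger another, so restart the local fits after each event.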